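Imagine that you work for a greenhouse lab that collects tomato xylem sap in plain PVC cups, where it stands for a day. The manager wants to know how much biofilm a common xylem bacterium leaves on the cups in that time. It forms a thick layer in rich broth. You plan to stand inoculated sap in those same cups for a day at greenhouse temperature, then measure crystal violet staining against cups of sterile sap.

Now, if the stain comes out faint, should you believe it? Think about when a faint stain misleads us. Someone wants to know whether a bacterium can form biofilm in sap, and uses bare plastic or glass to stand in for the plant. The surface can then hold biofilm down and produce a false negative. For one Ralstonia strain in tomato sap, a layer of carboxymethyl cellulose–dopamine on glass brings about six times the coverage. That person should compare coated and bare glass before concluding anything.

But look at what your manager asked. The question is about the cup. You are testing the actual material, with the actual liquid, for the time it really stands. If little biofilm forms on that PVC, you have learned exactly what you needed to, whatever the reason. Adding a coating would give you a number for a surface nobody in the greenhouse uses.

So run the assay as designed. Subtract the sterile cups, and report the result, high or low, as a day's biofilm on those cups in still sap.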